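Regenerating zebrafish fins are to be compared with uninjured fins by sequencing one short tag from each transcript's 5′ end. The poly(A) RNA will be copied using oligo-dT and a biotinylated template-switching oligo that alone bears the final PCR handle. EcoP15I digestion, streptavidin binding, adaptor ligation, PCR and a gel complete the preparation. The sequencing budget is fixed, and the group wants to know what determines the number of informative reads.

Let the preparation contain T true tags, E poly(A)-end fragments and B primer-derived byproducts that have acquired the switching oligo. The last class may form when reverse transcriptase copies oligo-dT to its exposed 5′ end and switches, though this route is unverified.

With biotin on the switching oligo alone, the beads keep T + B. Both classes amplify and have the same length after cleavage. Assuming equal efficiencies, N reads yield:

Informative reads ≈ N × T / (T + B).

Extra washing cannot improve this ratio, because both classes are specifically bound.

Now give the oligo-dT a 5′ biotin-TEG group, which lowers byproduct formation to b. The beads keep T + b + E, but E lacks the handle needed for exponential amplification and should become negligible:

Informative reads ≈ N × T / (T + b).

Since b is smaller than B, order both oligos with 5′ biotin-TEG. Note that E cannot be dropped if the handle is shared or selection depends wholly on capture.

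Only scant, qualitative evidence supports the reduction. Estimate it by preparing the same fin RNA with each primer and scoring primer-containing reads, in both orientations, before filtering.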